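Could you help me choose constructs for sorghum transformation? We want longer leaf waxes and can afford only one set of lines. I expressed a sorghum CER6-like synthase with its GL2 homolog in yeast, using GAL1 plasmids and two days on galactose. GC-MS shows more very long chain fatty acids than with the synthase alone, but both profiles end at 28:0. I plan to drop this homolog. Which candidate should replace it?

Keep it for now. Galactose induction can make a chain-extending partner look as though it only raises amounts. Move both genes behind GPD on high-copy plasmids, and grow a wild-type diploid in selective glucose at 30°C for 72 hours. Change promoter, sugar and time together, since which matters is unknown. Include empty-vector and both single-gene controls, and check trace 30:0 detection with a standard. If only the pair makes longer chains, confirm in another diploid and retain the construct. This advice rests on maize proteins, so a sorghum negative remains provisional.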